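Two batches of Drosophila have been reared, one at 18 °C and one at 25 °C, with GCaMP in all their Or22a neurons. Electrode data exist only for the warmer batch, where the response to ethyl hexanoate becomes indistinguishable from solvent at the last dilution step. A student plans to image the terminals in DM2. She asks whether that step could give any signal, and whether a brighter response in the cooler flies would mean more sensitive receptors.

Model the fluorescence as g times the summed firing rate of N axons, where g represents calcium signal per unit of firing. Odor raises each rate by Δr, giving a mean response gNΔr. Independent firing noise σ and optical noise s give variance g²Nσ² + s². Hence

d′ = gNΔr/√(g²Nσ² + s²).

With good optics this approaches Δr√N/σ, around sixfold better than one neuron for a few dozen axons. A modest electrode sample can therefore miss what the terminals reveal.

She should estimate Δr from the null's confidence interval and the dose-response curve, measure σ across trials, and expect a small signal. She should then average whole-glomerulus ΔF/F within each fly, checking it against solvent and adjacent concentrations. That check matters because correlations reduce the advantage, which has little direct testing.

The mean response also contains g, so brightness alone cannot identify a change in Δr. Cool rearing can increase terminal calcium without detectably changing firing. She needs spike dose-response curves from both batches. If those match, she should first consider synapse number, presynaptic inhibition and calcium regulation.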